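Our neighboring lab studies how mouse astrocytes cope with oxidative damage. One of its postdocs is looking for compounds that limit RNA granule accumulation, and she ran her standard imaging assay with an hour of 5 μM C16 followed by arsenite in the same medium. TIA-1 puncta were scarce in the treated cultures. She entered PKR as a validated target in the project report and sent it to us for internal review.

Our review advised withdrawing the word "validated." This C16 regimen can remove nearly all granules while eIF2α phosphorylation is unaffected, so a pathway diagram cannot explain the images. As with actinomycin D, nuclear HuR and TIA-1 enter the cytoplasm, where they may soak up the mRNA that would otherwise condense. That picture rests on one rat kidney line, so she should test it in astrocytes.

The priority is to stain HuR after C16 alone and with arsenite. For each astrocyte, she should take the ratio of mean nuclear to mean cytoplasmic fluorescence. A value lower than in vehicle controls signals relocation.

She should then replace TIA-1, whose background shifts, with native YB-1, avoiding overexpression because that itself inhibits granules. The score is total granule area × (mean granule intensity − surrounding cytoplasmic intensity). Plotting it against the HuR ratio over several concentrations and lead times will show whether they move together. Validating PKR takes genetic depletion or an effective dose that spares HuR, and lower doses cannot be presumed to do so.

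A phospho-eIF2α blot comes next. If the band holds while granules disappear, the drug acts after that step or alongside it.

She should also induce granules with 2.5 μg/ml puromycin and 10 μM VER-155008, then withdraw only C16. Joint recovery of granules and nuclear HuR over about an hour would fit relocation.

Finally, she can ask whether the nucleus is needed. This takes an hour in 1 μM cytochalasin D, centrifugation of inverted coverslips at 8,000 × g for 25 minutes at 34°C, a wash and an hour's recovery. She would then treat and stress the cultures and compare neighbors with and without nuclei. Actinomycin D suppresses granules only in nucleated cells, but this is not established for C16.

Even consistent findings would leave HuR a marker rather than a proven cause, and C16 might also affect how RNA-binding proteins are phosphorylated.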